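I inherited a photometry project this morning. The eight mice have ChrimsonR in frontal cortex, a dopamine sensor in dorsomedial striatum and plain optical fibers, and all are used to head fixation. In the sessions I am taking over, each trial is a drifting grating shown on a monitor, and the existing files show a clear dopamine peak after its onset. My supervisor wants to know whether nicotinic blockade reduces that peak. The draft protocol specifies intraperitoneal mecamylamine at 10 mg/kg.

A quick before-and-after comparison would credit the drug with any decline caused by habituation, bleaching or handling. I need matched saline sessions to separate those effects.

Do I also need a different route? I remember that this systemic dose can leave dopamine untouched when it is evoked by optogenetic stimulation of cortical terminals. That experiment needs infusion at the recording site through an optofluid cannula. These mice do carry ChrimsonR, but my trials never use it. The trigger is a grating, and visually evoked dopamine is sensitive to systemic mecamylamine. The plain fibers and the injection will do.

This is how I will run it.

1. I will give every mouse a drug day and a saline day, well separated and counterbalanced, so that familiarity with the grating does not favor one treatment.
2. I will record a baseline block each day, keeping contrast, duration and trial spacing the same throughout.
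3. I will inject 10 mg/kg mecamylamine or an equal volume of saline, allow the same absorption time in every session, and repeat the block. I will also note drooping eyelids or sluggishness, which could change what the mouse sees.
4. I will measure the peak within two seconds of grating onset. Any z-scoring will use one mean and standard deviation across both blocks, since separate scaling could hide a real change.
5. I will calculate 100 × post-injection peak / baseline peak, then compare drug with saline within each mouse.

I expect the drug to remove something like half of the response or a little more. If the drop exceeds that with saline, I will report that systemic nicotinic blockade reduces grating-evoked dopamine. An injection cannot tell me where the receptors are, but my supervisor's question does not require that. I will book the rig and keep the drafted dose and route.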